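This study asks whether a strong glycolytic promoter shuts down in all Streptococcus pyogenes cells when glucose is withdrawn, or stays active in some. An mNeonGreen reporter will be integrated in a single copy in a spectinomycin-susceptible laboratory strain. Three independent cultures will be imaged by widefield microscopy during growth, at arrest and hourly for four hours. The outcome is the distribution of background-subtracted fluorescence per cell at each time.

The reporter will carry the species' own full ssrA tag with an LDD ending. The customary ASV ending leaves single-copy mNeonGreen almost invisible in this organism, giving little signal from which to measure a decline. LDD, despite its reputation for stability, preserves visibility and decays usefully over hours. Because this rests on one strain, promoter and fluorophore, we will verify both properties.

Visibility will be assessed first. Untagged and promoterless controls will occupy the same integration site. Cells grown in RPMI-based defined medium will be imaged with a 100× objective, starting at 300 ms, and growing LDD cells must clearly exceed the promoterless control.

Exponential cultures will then receive 100 µg/mL spectinomycin or water. From background-subtracted fluorescence, we will calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Complete shutdown should remove about a fifth of the signal by one hour and half by three, leaving cells dim but visible.

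Since decay may differ during starvation, we will repeat the block at arrest. Bright cells will indicate continued expression only if untreated distributions exceed blocked ones. We will not interpret timing differences of minutes.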